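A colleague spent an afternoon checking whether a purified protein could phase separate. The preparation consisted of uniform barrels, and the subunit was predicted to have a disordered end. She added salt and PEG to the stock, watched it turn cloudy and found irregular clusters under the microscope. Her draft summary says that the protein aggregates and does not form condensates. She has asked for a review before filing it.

The summary is justified only for intact barrels. Assembly can fold or bury the segments that drive condensation, leaving the crowder to stick whole barrels together. Free subunits, which chaperones may supply in a cell, remain untested.

She should repeat the experiment with the barrels dissociated beforehand. A urea series, monitored by light scattering and circular dichroism, will show the least urea that releases subunits with their cores intact. If no such concentration exists, urea is unsuitable.

The protein must meet urea before PEG and salt, and that working concentration must remain after mixing, or barrels may re-form. For a 3 M target, she can combine equal volumes of protein in 4 M urea and double-strength PEG and salt in 2 M urea, both buffered.

She should image this beside protein in buffer, in urea alone and in PEG with salt. An assembly-defective mutant provides the strongest check, because its droplets without urea would point to disassembly rather than denaturation. Until then, the summary should say that the barrels aggregate under crowding.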